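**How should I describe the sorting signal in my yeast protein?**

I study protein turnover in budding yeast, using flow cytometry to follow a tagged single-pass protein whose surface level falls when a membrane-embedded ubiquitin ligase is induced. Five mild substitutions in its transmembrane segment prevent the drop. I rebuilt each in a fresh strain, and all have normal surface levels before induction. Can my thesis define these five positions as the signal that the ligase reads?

**Best answer:** So far, you can only call those substitutions incompatible with downregulation. Even mild, reproducible changes can disrupt a helix that carries no signal at all.

Swap the entire hydrophobic stretch for the same number of valines, preserving boundary anchors, neighboring regions and tail lysines. Verify comparable surface levels, then induce the ligase. If staining still falls normally, the replaced side chains were unnecessary. If it stays high, a sequence requirement gains support. Evidence for this trap comes from just one receptor, so let the swap decide for yours.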